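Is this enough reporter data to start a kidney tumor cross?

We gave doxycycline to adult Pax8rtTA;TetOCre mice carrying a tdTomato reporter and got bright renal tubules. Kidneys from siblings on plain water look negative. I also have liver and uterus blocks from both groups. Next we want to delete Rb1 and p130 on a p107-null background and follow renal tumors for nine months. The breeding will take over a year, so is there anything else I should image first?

Image the thymus, above all in the plain-water siblings. This driver recombines in thymic epithelium without doxycycline, even when a target such as the oviduct stays negative, so your dark kidneys cannot vouch for it. Disabling all three RB proteins there can enlarge the thymus until it fatally restricts breathing, within roughly two months. Your organ list needs to cover where the mutation could do damage as well as where Pax8 is expressed.

Take about six treated and six never-treated reporters of matching age, and collect the same organs from each. Stain thymus sections for keratin, then divide tdTomato-positive epithelial cells by all epithelial cells. Thymocytes would swamp a whole-organ reading.

If you see labeling, pilot the triple mutant on and off doxycycline before expanding. Watch breathing, and compare thymus weight and histology with Cre-negative littermates through nine months. Overgrowth would call for another validated kidney driver or an earlier endpoint, since less doxycycline won't help. Published evidence for the leak is limited, so let your own counts establish its extent.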